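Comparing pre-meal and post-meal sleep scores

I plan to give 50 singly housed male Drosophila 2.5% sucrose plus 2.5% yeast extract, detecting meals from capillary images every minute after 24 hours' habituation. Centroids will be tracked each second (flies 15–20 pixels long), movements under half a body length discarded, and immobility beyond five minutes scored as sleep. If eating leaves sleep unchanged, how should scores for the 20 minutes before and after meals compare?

Your tracker will count grooming in place as immobility, so extra grooming after meals could in principle pass for sleep. To create a false bout, though, a fly would have to go over five minutes without a qualifying movement, roughly 8–10 pixels or a little over a millimetre. Grooming usually comes in bouts of seconds to tens of seconds, interspersed with walking. It might lengthen a real rest or tip a borderline one over the threshold, but that should add little to a 20-minute window. Checking some video would be worthwhile if you saw a small rise.

Aligning on meals also selects moments when the fly is awake. That depresses sleep on both sides, since the fly must wake before eating and settle afterwards. The symmetry holds provided you score whole qualifying bouts, including their first five minutes, on the continuous record before cutting out the windows. Omit the minute containing the meal, since you cannot time feeding more finely.

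If eating leaves sleep unchanged, the pre-meal and post-meal scores should be about equal, with a roughly symmetrical dip around the meal. A substantial post-meal excess would not be expected from this scoring method alone.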